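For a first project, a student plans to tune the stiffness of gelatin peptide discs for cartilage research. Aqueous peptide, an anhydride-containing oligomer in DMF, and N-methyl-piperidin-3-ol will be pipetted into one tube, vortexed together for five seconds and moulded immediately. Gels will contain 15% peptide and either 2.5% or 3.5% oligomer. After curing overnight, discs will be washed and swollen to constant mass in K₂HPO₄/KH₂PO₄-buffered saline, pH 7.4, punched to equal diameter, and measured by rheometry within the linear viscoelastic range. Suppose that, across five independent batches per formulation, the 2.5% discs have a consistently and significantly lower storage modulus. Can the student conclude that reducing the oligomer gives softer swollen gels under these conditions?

The direction of the result is what you would expect from the chemistry. Anhydride groups on the oligomer react with peptide amines, so less oligomer at a fixed peptide content should generally give fewer load-bearing links and a lower storage modulus. What matters is whether anything in the procedure could produce that difference spuriously.

Mixing is the first candidate, because anhydrides react quickly in the presence of base, and five seconds of vortexing could leave some unevenness before gelation. However, both formulations receive the same handling, and erratic mixing would mainly add scatter. It is a poor explanation for a consistent difference across five independent batches each. Some anhydride will also hydrolyse, and changing the oligomer content shifts its ratio to base, but those effects are part of changing this recipe. They would matter for a claim about exact crosslink density, which your student isn't making.

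Residual DMF, base or differences in pH could affect the modulus, but washing and swelling to constant mass in the same buffered saline largely remove those concerns. Constant mass also argues against discs still dissolving when measured. The 2.5% gels may take up more water and be softer partly because their network is more dilute. Since the claim concerns swollen gels, that is a legitimate part of the effect.

As for the measurement, punching after swelling prevents unequal diameters from distorting the calculated modulus, the rheometer accounts for thickness through the gap, and staying in the linear viscoelastic range avoids mistaking strain damage for softness.

None of these leaves an appreciable risk that the ranking is an artefact. Your student can go ahead as planned and, given that result, conclude that reducing the oligomer from 3.5% to 2.5% gives softer swollen gels under these conditions.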